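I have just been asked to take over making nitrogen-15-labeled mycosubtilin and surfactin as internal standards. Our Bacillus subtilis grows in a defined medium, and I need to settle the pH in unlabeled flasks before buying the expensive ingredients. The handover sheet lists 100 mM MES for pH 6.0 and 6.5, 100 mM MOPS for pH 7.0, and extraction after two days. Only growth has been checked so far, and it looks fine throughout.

The buffer changes between pH 6.5 and 7.0, exactly where I need a clean comparison. MES at this strength can push mycosubtilin down to around one sixth of what MOPS allows, and surfactin suffers too. Healthy growth does not rule that out. I could end up rejecting 6.5 for the wrong reason, and a mixture would only put MES everywhere.

I will remake all three media with just MOPS as the buffer, at 20.9 g/L free acid, adjusting them at incubation temperature before filtering. A little more drift is a fair price, though I expect the pH 6.0 flasks to sag further. I also want an unbuffered control.

The two-day extraction bothers me as well. Surfactin may barely have started by then, yet waiting could cost me mycosubtilin. I will follow both, along with pH and biomass, at 12-hour intervals to 72 hours or beyond. The two standards may need separate harvests.

The case against MES is thin outside Landy medium, so I will keep one MES set at 6.5 to see whether it applies here.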